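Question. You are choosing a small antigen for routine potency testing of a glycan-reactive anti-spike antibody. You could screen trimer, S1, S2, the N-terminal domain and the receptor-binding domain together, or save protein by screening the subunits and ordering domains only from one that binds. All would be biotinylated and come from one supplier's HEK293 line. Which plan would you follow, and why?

Model answer. Differences between expression hosts are no reason to hesitate, since one line supplies everything. The weakness of the cheaper plan is that it eliminates parts on the behaviour of the piece containing them. That assumes that a site looks the same wherever the chain is cut, whereas new ends may change its accessibility or glycans, although neither explanation is proven. If S1 were negative, both its domains would go unordered, and a usable test antigen could be lost.

I would screen all five together, because an antibody that fails on S1 can still bind strongly to a domain within it. A binding domain is only a candidate, since it may offer glycans that the antibody doesn't need on whole spike. Before adopting it, I would knock out every N-linked site in turn, complex-type sites included, and check that the mutations which weaken binding also do so in intact soluble spike.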